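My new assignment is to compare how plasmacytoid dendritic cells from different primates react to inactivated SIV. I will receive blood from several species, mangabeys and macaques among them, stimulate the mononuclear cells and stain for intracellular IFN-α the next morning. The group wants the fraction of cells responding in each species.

Whatever is secreted before I stop export will never stain, so the briefest response has to set my schedule. Induction is already strong at 2 hours, and it dies away sooner in sooty mangabeys than in rhesus macaques. Waiting 8 hours could make mangabeys look silent. I'll give all cultures brefeldin A, 10 µg/mL, 2 hours after the virus. I'll also process blood at once, as standing may blunt mangabey cells. Support for these timings is limited, so I'll try 2-, 4- and 8-hour additions on a single bleed from each species.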